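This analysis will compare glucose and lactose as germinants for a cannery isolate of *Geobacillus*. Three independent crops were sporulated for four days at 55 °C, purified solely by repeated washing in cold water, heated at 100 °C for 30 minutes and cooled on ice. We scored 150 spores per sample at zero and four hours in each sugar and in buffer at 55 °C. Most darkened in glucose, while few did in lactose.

A hasty report could dismiss the weak lactose response as damage from preparation, and so discard a valid finding. That concern arises when *Geobacillus* or *Parageobacillus* spores are cleaned with ethanol and subsequently heat activated, which can nearly eliminate germination in both sugars. These crops met only water before heating. They received one activation, and their glucose response confirms that it worked.

We will therefore analyse the counts as collected.

1. For each crop, condition and time, calculate p as the number of dark and grey spores divided by 150, with counting error √[p(1−p)/150].
2. Present the starting and buffer values beside the sugar values to show any background germination.
3. Label fractions under about 5% as below quantification.
4. Compare the sugars within each crop, then summarize the three differences, treating crops as the replicates. Where lactose is unquantifiable, give the difference as a lower bound.

No further activation controls are needed for this comparison. Conclusions will apply to four-day, heat-activated spores of this isolate over four hours in buffer.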